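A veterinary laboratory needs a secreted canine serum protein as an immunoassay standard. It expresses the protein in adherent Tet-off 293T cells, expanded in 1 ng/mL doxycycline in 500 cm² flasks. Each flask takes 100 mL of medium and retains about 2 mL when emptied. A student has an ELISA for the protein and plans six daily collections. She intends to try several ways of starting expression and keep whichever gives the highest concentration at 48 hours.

1. What could her quick ranking get wrong?

It could favor thorough rinsing, which clears the drug sooner but may loosen the cells she needs for later collections. The early winner could deliver less protein overall, and less reliably. She should rank by the sum of (concentration × collected volume) / 500 cm².

2. How should she start expression, and why is that enough?

Her default should be to drain gently and, without rinsing, slowly add 100 mL of warm, drug-free complete medium right away. Free doxycycline falls to 1 × 2/(2 + 100), about 0.02 ng/mL. Discarding and replacing the medium at 24 hours dilutes it again, and daily collection begins at 48 hours.

3. How sure can she be that this suits her cells?

She needs to check, because the practice rests on sparse evidence from lentiviral producers, and her line and product differ. She should carry replicate rinsed and unrinsed flasks through all six collections, count detached cells each day, and compare both the average totals and their spread.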